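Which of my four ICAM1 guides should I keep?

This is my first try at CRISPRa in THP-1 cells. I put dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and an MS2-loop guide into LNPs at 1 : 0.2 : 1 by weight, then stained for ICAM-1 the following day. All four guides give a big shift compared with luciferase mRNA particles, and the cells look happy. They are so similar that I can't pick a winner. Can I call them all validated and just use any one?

You could end up validating a dead guide. Too much MS2-p65-HSF1 (MPH) can activate a promoter whichever guide is present, despite having no DNA-binding domain. Luciferase particles contain no MPH, so they miss this. Your 0.2 looks modest, but it is about 30 times the suggested starting proportion of 0.8 : 0.00625 : 1 (dCas9-VP64 : MPH : guide).

Make a separate LNP for each RNA. Give 100,000 cells 80 ng of dCas9-VP64 and 100 ng of guide, and try MPH at 100, 20, 3, 0.6, 0.1 and 0 ng. Diluting your existing mix won't help, because the ratio stays the same.

At each step, run a targeting guide beside a scrambled one with MS2 loops, and subtract the scrambled percent positive. Take the least MPH that gets you close to the widest gap while scrambled still resembles untreated cells. The starting ratio has had little testing across promoters, so trust your own curve.

Then package the three together, titrate the total and check scrambled again. Now compare your four guides, and expect that the real signal may be smaller.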